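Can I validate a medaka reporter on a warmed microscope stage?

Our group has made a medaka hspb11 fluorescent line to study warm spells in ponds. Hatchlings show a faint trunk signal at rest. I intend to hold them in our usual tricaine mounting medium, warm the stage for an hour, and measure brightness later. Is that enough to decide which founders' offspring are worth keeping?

You could discard good families that way. In zebrafish embryos, mild heat apparently switches this reporter on by increasing muscle activity, and tricaine during warming alone prevents induction. Whether medaka behave likewise is uncertain, so check before selecting.

Split siblings into warmed and unwarmed groups, each with or without anesthetic, at 20–30 per group. Let the drug-free fish swim until imaging, and watch for increased movement. Within each anesthetic condition, divide mean warmed brightness by mean unwarmed brightness. A rise confined to the swimmers means your mounting medium hides the response.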